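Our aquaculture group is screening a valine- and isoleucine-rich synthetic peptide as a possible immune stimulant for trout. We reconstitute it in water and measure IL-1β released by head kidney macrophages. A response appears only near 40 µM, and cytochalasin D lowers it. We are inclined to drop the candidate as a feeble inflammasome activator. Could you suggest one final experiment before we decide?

Dropping it now could discard an active peptide that never dissolved. In water, such sequences can form microparticles that reduce the available dose and provoke inflammasome signalling themselves. Cytochalasin cannot settle this, as it may also dampen responses to dissolved peptide.

Make a new 1 mM stock from powder in pure DMSO. Compare it with your original across 0.1–10 µM, including submicromolar doses, at equal, tolerated DMSO levels. Screen the dilutions for particles at 200× before naming a pathway. Evidence from human cells is mixed, so confirm the effect in trout.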